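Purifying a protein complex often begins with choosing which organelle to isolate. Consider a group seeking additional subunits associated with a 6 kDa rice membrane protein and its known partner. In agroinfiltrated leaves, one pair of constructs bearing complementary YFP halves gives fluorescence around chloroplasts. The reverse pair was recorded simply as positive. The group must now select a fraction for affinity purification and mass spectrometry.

The choice of fraction is only as sound as the localization behind it. A YFP fragment can block delivery of a tiny protein to one organelle while sparing delivery to another. Isolating chloroplasts now could discard a second population of the complex, together with its subunits.

Before fractionating, image both construct pairs with each candidate organelle marker, alongside negative and single-fluorophore controls. Two positive pairs need not share a location, and neither brightness nor tag mass identifies the faithful one. Assess their colocalization independently in three experiments.

Then vary the remaining two factors. Transfer the tag to the small protein's other terminus, and titrate the inoculum around a total OD600 of 0.3, imaging on the third day. Excess expression can add locations or produce aggregates.

Retain every compartment reproducibly labeled at low expression as a candidate, and check it with untagged protein, for example by immunolocalization. Purify confirmed organelles separately. Verify that the affinity-tagged bait reaches each of them, since its tag may also interfere with targeting.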